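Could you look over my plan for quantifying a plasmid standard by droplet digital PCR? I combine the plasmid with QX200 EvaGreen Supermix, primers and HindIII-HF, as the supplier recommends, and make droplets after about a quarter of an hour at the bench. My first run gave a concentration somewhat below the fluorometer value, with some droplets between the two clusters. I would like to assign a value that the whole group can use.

Droplet counts arise from molecules that amplify well enough to cross your threshold. Supercoiled plasmid can amplify poorly, giving intermediate droplets and low counts. Yours may still be supercoiled, because HindIII-HF can be nearly inactive in this supermix at room temperature. Moving the threshold would leave that untreated.

Confirm that HindIII cuts your plasmid once, outside the amplicon. Then make two 22 µL reactions, each with 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid. Hold one at the bench and one at 37 °C for 15 minutes. Run them on agarose beside untreated plasmid and a digest in the enzyme's own buffer.

Adopt the condition that moves the fast supercoiled band to full linear length. Expect to need 37 °C, but trust your gel, since the evidence comes from one laboratory and one formulation. Incubate before making droplets, and check that warming adds no positives to blanks.

If recovery stays low, consider storage, because dilute frozen plasmid can lose most of its measurable copies over several weeks. Remeasure the stock fluorometrically and use fresh dilutions within four days.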